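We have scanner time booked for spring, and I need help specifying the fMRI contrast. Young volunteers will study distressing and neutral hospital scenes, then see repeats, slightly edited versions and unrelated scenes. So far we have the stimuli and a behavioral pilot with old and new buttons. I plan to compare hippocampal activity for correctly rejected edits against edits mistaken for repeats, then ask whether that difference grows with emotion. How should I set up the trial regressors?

Fix the response buttons first, because they determine what your regressors mean. Your rejected edits include trials where the volunteer recalled the scene and saw a difference, and trials where nothing was recalled. If neutral scenes contribute more of the latter, you could get an emotion interaction from the mixture alone. The pilot responses cannot be sorted into these types afterward.

1. Pilot again with "old" for identical, "similar" for resembling something studied, and "new" for completely novel. Give everyone the same practice, and include unrelated scenes in both categories.
2. For each volunteer and category, measure discrimination as P(similar | edit) − P(similar | unrelated). An index built on "new" answers can point the opposite way.
3. Model edits answered "similar", "old" and "new" separately within each category. Contrast "similar" against "old", then test the interaction with emotion.
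4. Confirm in the pilot that those bins hold enough trials and that repeats seldom draw "similar", which would suggest hedging.

Even with cleaner labels, the behavioral score is not a direct measure of neural pattern separation.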